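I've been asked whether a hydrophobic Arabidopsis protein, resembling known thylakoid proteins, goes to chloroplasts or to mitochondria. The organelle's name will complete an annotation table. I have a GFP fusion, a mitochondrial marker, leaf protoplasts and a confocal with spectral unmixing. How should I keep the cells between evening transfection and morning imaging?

Chlorophyll bleeding into the GFP channel is the obvious concern, but unmixing handles that.

A route with several stages makes me pause, because cargo stopped midway can be mistaken for cargo that has arrived. Cas13 guide RNAs expressed from the U6 promoter mostly linger in the nucleus, away from their cytoplasmic targets. In protoplasts, darkness leaves the thylakoid protein SCY1 in the stroma, whereas light during the plants' day lets it finish the trip.

Mine might stall too. To mislead me, though, the stall would have to change which organelle glows. Import continues in darkness, and both stroma and thylakoids count as "chloroplast" in this table. I'll use the ordinary dark incubation, 12 hours in W5 at 22 °C, then score whether GFP lies within chloroplasts or with the mitochondrial marker.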